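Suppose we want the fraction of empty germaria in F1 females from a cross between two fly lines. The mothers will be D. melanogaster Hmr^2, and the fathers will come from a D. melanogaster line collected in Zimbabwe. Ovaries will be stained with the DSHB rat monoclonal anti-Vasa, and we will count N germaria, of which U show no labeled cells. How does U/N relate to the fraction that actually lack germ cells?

A germarium can be unstained because it has no germ cells or because the antibody misses the ones it has. Let e be the true empty fraction, and let d be the probability that an occupied germarium stains. With nonspecific background excluded, the expected unstained fraction is e + (1 − e)(1 − d). This reduces to e when d is 1.

The second term becomes a problem in daughters of melanogaster Hmr^2 mothers and simulans w.501 fathers. There the monoclonal, which does not recognize simulans Vasa, misses germ cells from the germarium through stage 3. Detection is poor, U/N overstates the loss, and empty calls require an antibody validated against both species.

In the present cross, both parents are melanogaster. The daughters are pure melanogaster, however far apart the two lines originated, and the monoclonal is appropriate for their germaria. With ordinary good staining, d is close to 1 and the second term drops out. We therefore use the monoclonal as planned and report U/N as the empty fraction.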